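A plate full of surviving fission yeast suggests that their nuclease failed to cut. Near a dispensable chromosome end, it may have cut almost every cell's DNA, only for recombination to supply a new end. Killing requires both cutting and failed rescue, and any test with such a second requirement can overlook good enzymes.

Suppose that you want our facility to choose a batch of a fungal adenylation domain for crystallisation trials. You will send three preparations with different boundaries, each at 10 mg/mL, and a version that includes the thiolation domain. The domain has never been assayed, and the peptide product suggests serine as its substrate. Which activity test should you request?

Our standard test, ATP-pyrophosphate exchange, has its own second requirement. Just as a cut must prove lethal to be scored, an adenylate must revert to ATP. Active domains can read zero, probably through effective irreversibility, and all three good batches could be rejected.

Request exchange, with hydroxylamine trapping across our amino acid panel for any silent batch before you remake it. Trapping detects the forward reaction alone. We incubate 10 µM protein with substrate, ATP, magnesium and 150 mM hydroxylamine for 16 hours at 30 °C, then measure the iron complex at 540 nm against blanks. For confirmation by intact mass, specify about two equivalents of amino acid and ATP. Given more, some domains attach several residues, hiding the 87 Da expected for one serine.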